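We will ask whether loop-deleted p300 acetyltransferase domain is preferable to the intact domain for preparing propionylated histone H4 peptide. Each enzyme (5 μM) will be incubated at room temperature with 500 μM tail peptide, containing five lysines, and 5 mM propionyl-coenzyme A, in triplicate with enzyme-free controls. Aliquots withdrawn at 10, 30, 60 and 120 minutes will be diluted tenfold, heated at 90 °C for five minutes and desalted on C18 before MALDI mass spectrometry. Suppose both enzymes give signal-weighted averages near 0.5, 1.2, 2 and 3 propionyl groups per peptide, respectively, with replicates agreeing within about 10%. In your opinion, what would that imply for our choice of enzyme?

My first question is whether this assay could make two different enzymes look alike. Four timepoints would hide a difference if both reactions had already finished, but these averages climb from 0.5 to 3 out of five possible sites and are still rising in the last interval. An enzyme twice as fast would reach about 2 groups at 30 minutes instead of 1.2, far outside the replicate scatter. MALDI intensities and C18 recovery do vary with propionylation, so the averages are not exact stoichiometries. However, the same products suffer the same bias whichever enzyme made them, and the signal clearly tracks reaction progress. A rate difference of roughly 20% could escape notice, but that would hardly affect a preparation.

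I also wonder about chemical propionylation, since a thioester is present during both incubation and heating. It would have to supply much of the product to mask an enzyme difference. Tenfold dilution and only five minutes of heating make that unlikely, and the enzyme-free controls would show it directly.

Similar performance also makes mechanistic sense to me. The loop's inhibition is relieved by self-acylation, which can occur during expression and again with 5 mM propionyl-CoA. The intact domain may therefore have little inhibition left for a deletion to remove. That limits what I could say about regulation, but it leaves the practical comparison valid.

With low blanks, I would conclude that deleting the loop offers no useful advantage for propionylating this peptide under these conditions. I would use whichever enzyme is easier to obtain in good yield and stores well, keeping the intact domain if it is already in hand. Either will give a mixture averaging roughly three groups at two hours, so if I needed fully modified peptide, I would try longer incubation with fresh enzyme and propionyl-CoA, then purify the product.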